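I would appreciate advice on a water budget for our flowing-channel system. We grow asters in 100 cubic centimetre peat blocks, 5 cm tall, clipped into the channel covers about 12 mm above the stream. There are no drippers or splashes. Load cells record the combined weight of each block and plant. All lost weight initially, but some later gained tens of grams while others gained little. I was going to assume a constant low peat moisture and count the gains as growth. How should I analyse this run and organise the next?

Traces like these can arise when peat first dries and is then rewetted through its roots. Surface tension gathers wet, parallel roots into a bundle whose narrow channels act as a wick. Three roots can be enough to keep a block above 70% water by volume across a 1–2 cm gap. Going from 30% to 70% would add 40 grams to your block, all of which you would count as growth.

The lift is easily achieved. Rise in millimetres is about 15 divided by channel radius in millimetres, giving 30 mm for a wettable channel of radius 0.5 mm.

1. Confirm the gap and block height along each channel, and check that the stream never touches the peat.
2. Inspect the roots with a mirror or small camera. Leave the covers down, since raising them can create bundles.
3. Assign each block to one of three classes: no roots in the stream, separate roots, or a continuous wet bundle. This is the decisive step. Expect the first to dry and the last to be very wet. The middle class needs measuring before you give it a value.
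4. Sample each class now, and next run sample both soon after transplanting and after establishment. Remove shoots and external roots, weigh, oven dry and reweigh. Percent water is 100 × grams lost / block volume in cubic centimetres.
5. Report how common and how wet each class is, state which had a capillary connection, and use those separate values in your budget.
6. Comb apart a few bundles and see whether those blocks dry relative to undisturbed ones.
7. Compare harvested plant weights between classes. Sodden peat holds little air, although compaction could also explain uneven growth.

The percentages have little evidence behind them and may differ for asters in flowing solution. Even abundant roots do not guarantee a bundle, so don't assume every block eventually wets up.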